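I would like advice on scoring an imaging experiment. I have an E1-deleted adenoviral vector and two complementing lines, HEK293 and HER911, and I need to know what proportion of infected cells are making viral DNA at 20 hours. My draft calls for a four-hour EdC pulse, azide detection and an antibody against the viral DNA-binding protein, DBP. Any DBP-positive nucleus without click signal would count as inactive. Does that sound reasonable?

A quick score would call nearly every infected nucleus inactive, even while the vector replicates. In both of your lines, EdC leaves viral replication compartments close to background. Poor activation by cellular kinases is the suggested reason, although it is unproven. Adjusting the click reaction cannot recover a label that is absent.

Replace both reagents. Pulse with 50 µM 5-vinyl-2′-deoxyuridine (VdU) between hours 16 and 20. Give the cells 15 minutes in 3% paraformaldehyde, 10 minutes in 25 mM ammonium chloride and 5 minutes in 0.5% Triton X-100. Stain DBP using a red secondary, then incubate for 4 hours at 37°C in PBS containing fresh 50 µM acridine orange–6-methyl-tetrazine (AO-6MT). Its intercalation accelerates the reaction with VdU, which conventional tetrazines can miss entirely. If your vector expresses GFP, measure its contribution to this channel.

Pilot this in each line, taking your cutoff from infected cells that received probe but no VdU. If DBP compartments stay dark while a positive control stains, suspect failed incorporation before scoring anything as inactive.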